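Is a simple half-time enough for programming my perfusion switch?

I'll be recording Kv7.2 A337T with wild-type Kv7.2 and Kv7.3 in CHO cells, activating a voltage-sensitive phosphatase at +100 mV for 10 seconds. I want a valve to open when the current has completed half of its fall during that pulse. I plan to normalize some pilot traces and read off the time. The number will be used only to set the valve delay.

Yes, that will do the job. Decay times become misleading when they are used to infer PIP2 affinity or requirement. Channels containing A337T lose current more slowly than wild type in CHO cells even though they need more PIP2, so a claim about requirement would call for absolute currents with and without the PIP2-making enzyme PIP5K.

Your number only sets a valve delay. The speed of the fall is exactly what you need, and your traces measure it directly.

Subtract leak, take the peak current early in the pulse and the current at its end, and find when the trace crosses midway between them. Measure that time from pulse onset, since your trigger will be timed from there. Use mutant cells for the pilot, at the temperature you will use later, because a wild-type delay would be too short. Repeat across several cells to see the spread.

Go ahead with the normalized traces and set the valve to the median half-time.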